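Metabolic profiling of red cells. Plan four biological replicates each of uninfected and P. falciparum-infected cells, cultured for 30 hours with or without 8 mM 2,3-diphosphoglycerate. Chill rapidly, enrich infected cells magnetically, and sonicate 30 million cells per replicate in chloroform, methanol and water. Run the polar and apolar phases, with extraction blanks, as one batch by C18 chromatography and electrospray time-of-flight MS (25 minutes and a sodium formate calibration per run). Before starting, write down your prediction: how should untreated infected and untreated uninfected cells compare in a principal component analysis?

Sixteen samples in two phases make 32 injections, roughly 13 hours plus blanks, and sodium formate corrects mass accuracy but not sensitivity. Could drift shape the plot? Over such a batch, intensities might wander by roughly 10–20%. However, magnetic enrichment yields mostly mature parasites, which digest haemoglobin, consume glucose rapidly and build membranes inside otherwise metabolically simple cells. Many features should differ severalfold, far more than drift could create or hide.

I predict that untreated infected and uninfected cells will form two clearly separate clusters, probably along the first component, with the four replicates of each grouped together. Amino acids and peptides should help drive the polar separation, and phospholipids the apolar.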